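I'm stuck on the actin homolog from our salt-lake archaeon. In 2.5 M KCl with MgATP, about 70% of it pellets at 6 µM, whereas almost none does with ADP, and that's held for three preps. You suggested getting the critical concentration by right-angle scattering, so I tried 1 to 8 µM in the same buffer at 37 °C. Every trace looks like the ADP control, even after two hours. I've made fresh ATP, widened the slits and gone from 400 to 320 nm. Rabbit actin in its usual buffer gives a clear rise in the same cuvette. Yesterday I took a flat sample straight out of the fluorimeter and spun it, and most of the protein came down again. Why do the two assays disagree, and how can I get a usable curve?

Most likely your protein polymerizes, but scatters too little above background. A halophilic actin can pellet well yet give no signal without a crowding agent such as PEG, which probably gathers thin filaments into bundles that scatter more strongly. Molar KCl also reduces the refractive index contrast between protein and solvent, and rabbit actin in low salt doesn't test this.

PEG may not suit every homolog, so pilot 8 µM protein with and without about 17% PEG 8000, using 3 mM MgATP and matched ADP and protein-free controls. Keep KCl at 2.5 M and watch for crystals. Adjust the PEG until ATP gives a clear signal while ADP stays near background. Then incubate 0.25, 0.5, 1, 1.5, 2, 3, 4, 6 and 8 µM precleared protein for three hours at 37 °C and read endpoints at 320 nm, rereading later to confirm a plateau. Subtract PEG blanks and fit the breakpoint.

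Crowding can shift the critical concentration, so pellet the same series without PEG at 37 °C and report both values as apparent. Quantify supernatants and pellets on a gel against standards of the same protein. Use the x-intercept of pellet against total, since inactive protein can keep the supernatant from plateauing. Your 70% at 6 µM predicts about 1.8 µM, or less if some protein is inactive.

Repeat two points with a longer incubation and a harder spin to check for steady state and complete recovery. Potassium precipitates SDS, so remove it first by TCA precipitation, treating the standards identically.

Neither assay alone can distinguish filaments from ATP-dependent aggregates. A clear threshold and redissolution of the pellet in ADP buffer would both support polymer, as would ATP-dependent bundles by TIRF in PEG with 5% labelled protein. Salt crystals often spoil negative-stain EM. If you try it, fix briefly with glutaraldehyde in amine-free, high-salt buffer before rinsing and staining, since filaments may fall apart as the salt drops.

If PEG doesn't help, particles or aggregates may be masking the signal, so compare filtered buffer with the ADP sample. A high reading in both points to the buffer, while a high ADP reading alone calls for gel filtering the protein. For kinetics, avoid PEG, which may stabilize filaments, and try fluorescence from tryptophan (if the sequence has any) or 5 to 10% labelled protein, validated by pelleting.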